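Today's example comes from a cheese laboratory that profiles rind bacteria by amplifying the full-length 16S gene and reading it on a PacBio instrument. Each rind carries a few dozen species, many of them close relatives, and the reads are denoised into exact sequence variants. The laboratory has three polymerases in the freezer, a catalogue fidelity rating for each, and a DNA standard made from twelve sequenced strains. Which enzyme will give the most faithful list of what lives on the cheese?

Amplify the standard with each enzyme and count the chimeras. Generate every two-parent hybrid of the known sequences, then take the percentage of reads at least three bases closer to a hybrid than to any reference. Why not trust the catalogue? Fidelity describes wrong bases, whereas chimeras form when unfinished strands prime on related templates. A more accurate enzyme can make several times more of them, and rankings from short amplicons may not hold here. Denoising repairs most wrong bases, but chimera callers miss many hybrids, so let your count guide the choice.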